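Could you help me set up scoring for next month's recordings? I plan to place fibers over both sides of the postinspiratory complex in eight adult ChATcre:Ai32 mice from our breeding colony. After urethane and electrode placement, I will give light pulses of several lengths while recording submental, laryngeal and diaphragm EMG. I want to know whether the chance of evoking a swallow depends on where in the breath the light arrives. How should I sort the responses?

Your traces will arise from light driving ChR2-expressing neurons, which either triggers a swallow or produces graded laryngeal activation. The swallow runs its own course, with the submental muscles leading, while the graded response follows the length of the pulse.

A third response can complicate scoring when viral expression in this region is reduced and uneven. Under urethane, such mice can activate both muscle groups with the laryngeal peak first, in a burst that stretches with the light. Your mice, however, inherit ChR2 through the Ai32 cross, without any virus, and the ordinary two-way split holds in that line.

Begin each recording by putting 0.1 cc of water in the mouth to get a reference swallow. Expect the light-evoked ones to be about a third shorter and sometimes weaker. Deliver pulses at random points in the breath, and use the diaphragm trace to assign each to a phase bin. Score swallows and laryngeal activation as usual, then plot swallows divided by pulses for each bin.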